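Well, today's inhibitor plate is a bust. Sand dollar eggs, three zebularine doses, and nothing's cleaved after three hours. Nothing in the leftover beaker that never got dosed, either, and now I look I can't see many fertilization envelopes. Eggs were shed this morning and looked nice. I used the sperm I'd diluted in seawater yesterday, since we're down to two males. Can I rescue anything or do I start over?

Start the plate over, though you may be able to use this morning's undosed eggs. Yesterday's sperm is almost certainly the problem: dilution activates it, and it fades within an hour or so. Missing envelopes in the untreated beaker point to failed fertilization.

1. Get fresh sperm, or use any you kept cold and undiluted. A small injection of 0.5 M KCl, around 0.2 to 0.5 mL, often gets more from a previously spawned male.
2. Rinse a few leftover eggs. Mix a drop of sperm into 10 mL of seawater and immediately add a drop or two to a few mL of eggs.
3. Check for envelopes after two to five minutes. At about 90% or better, fertilize the rest and replate, confirming even cleavage in the controls.
4. If the sperm swim well but few envelopes rise, shed a new female. If they're sluggish, try the other male.

The dosed eggs might still fertilize, but aging plus three hours of zebularine pretreatment makes them useful only as a rough pilot. For publishable data, I'd use fresh eggs.

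To stretch your two males, collect sperm with as little seawater as possible and keep it capped at 4 °C, where it usually lasts a few days. Dilute just before use, and check envelopes before dosing each plate.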